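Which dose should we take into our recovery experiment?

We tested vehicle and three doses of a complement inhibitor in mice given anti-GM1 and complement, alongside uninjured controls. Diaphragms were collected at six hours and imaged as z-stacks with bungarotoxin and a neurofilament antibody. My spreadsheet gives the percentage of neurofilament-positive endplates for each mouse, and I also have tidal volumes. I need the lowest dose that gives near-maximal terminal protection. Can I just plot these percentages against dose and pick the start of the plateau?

Revisit the images before choosing, because that percentage may not measure protection. Six hours after anti-GM1 and complement, neurofilament can be in pieces that still lie over the endplate and still stain. A wrecked terminal then counts as positive. Your curve could look flat or level off too early, leading you to an ineffective dose.

Rebuild the response variable this way.

1. Compare a few vehicle and uninjured samples to see whether injury breaks up the stain or removes it. Save example images and settle the scoring rules before comparing doses.
2. Have a colleague hide the group labels. Choose 100 or more endplates per mouse with only bungarotoxin displayed.
3. Turn on neurofilament and judge each terminal by eye. Continuous, clearly defined branches are normal. Separate pieces or puncta are fragmented, even if they are brilliant and cover the endplate. Nothing above background is absent.
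4. Step through the planes at each suspected break, since projections can hide gaps and sectioning can create them. Let uninjured tissue define acceptable irregularity.
5. For each mouse, compute percentage normal = 100 × normal / (normal + fragmented + absent). Keeping fragmented terminals out of the numerator is what matters most.
6. Plot that against dose, one point per mouse. Show all three categories too, and treat signal measures as secondary.

Before trusting the plot, confirm that uninjured mice are nearly all normal, that another blinded scorer agrees, and that antibody deposition is comparable across doses. Then take the lowest dose on the plateau, if there is one, checking it against tidal volume and staining for C3c and membrane attack complex.

The evidence behind this advice is narrow, so do step 1 properly. If injury clears the stain in your model, your spreadsheet is usable. Also, fragmentation does not establish permanent denervation, so leave that question to your recovery experiment.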